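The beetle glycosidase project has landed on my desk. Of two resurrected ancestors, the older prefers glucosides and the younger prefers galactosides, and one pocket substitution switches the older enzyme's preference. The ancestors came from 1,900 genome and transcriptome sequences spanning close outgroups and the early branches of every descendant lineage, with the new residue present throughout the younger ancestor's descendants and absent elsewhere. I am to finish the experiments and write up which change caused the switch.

I need two things to name a cause: the substitution must produce the effect, and it must have happened on this branch. The second can fail when only a few descendants have been sampled. If those few acquired the residue separately, reconstruction can merge their gains into one early change, and the mutant will work just as well in the assay.

That would show up, on fuller sampling, as early branches without the residue and separate nested clades with it. But this alignment already reaches the early branches of every lineage. They carry the residue, and the close outgroups don't. Dense sampling supports one origin, so I have no reason to collect more sequences or rebuild the tree. I'll finish in the ordinary way.

1. I'll list the differences between the two ancestors and copy the posterior probabilities at both nodes from the existing output into the results table.
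2. I'll purify both ancestors and the single mutant side by side, using independent preparations, and measure kcat/Km on each substrate. The ratio of the two efficiencies will be my measure of preference.
3. I'll put the old residue back into the younger ancestor to see how much of its preference depends on this site.
4. I'll test other changes on the branch that lie within about 10 Å of the substrate and are retained in most descendants, both alone and with the main candidate. That will reveal smaller contributions and interactions.
5. I'll repeat the main substitution in a plausible alternative reconstruction of the older ancestor, to check that its effect doesn't depend on uncertain residues elsewhere.

If the effect holds, I'll write that this substitution is the likely historical cause of the switch, citing the assays for its effect and the existing sampling for its placement.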